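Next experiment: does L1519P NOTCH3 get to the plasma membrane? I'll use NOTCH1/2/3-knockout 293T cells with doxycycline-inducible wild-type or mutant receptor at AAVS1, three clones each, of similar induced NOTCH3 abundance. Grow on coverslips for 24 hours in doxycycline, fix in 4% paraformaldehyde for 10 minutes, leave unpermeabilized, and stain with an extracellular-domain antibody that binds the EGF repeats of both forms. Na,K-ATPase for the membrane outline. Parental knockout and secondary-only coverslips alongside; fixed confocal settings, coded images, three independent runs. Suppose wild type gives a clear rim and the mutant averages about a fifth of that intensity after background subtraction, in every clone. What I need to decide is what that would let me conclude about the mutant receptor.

I could conclude that L1519P strongly reduces the NOTCH3 ectodomain displayed at the cell surface, to roughly 20% of wild type at steady state.

Could the mutant simply be less abundant or harder to detect? Induced levels are similar, the antibody recognizes both forms, and the substitution lies outside the EGF repeats, so neither is a likely explanation. Agreement across three clones at the same locus also argues against a clonal quirk.

Residual rim staining above the knockout would suggest that some receptor does arrive. The images measure how much is there, leaving open whether the deficit arises from impaired delivery, faster internalization or ectodomain shedding. The supported finding is markedly reduced surface expression.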